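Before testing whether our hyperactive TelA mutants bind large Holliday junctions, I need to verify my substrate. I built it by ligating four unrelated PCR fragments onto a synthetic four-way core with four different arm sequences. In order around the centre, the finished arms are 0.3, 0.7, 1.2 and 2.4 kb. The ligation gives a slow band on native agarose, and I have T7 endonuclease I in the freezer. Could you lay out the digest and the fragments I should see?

Use the standard prediction, in which the nuclease cuts two opposing strands and each product contains two adjacent arms.

That prediction can miss the main bands when a hyperactive TelA mutant has formed the junction at an inverted repeat, including one with an asymmetric centre. Those junctions can yield mostly single arms. Yours was ligated from four unrelated arms and has not yet met TelA, so it is an ordinary asymmetric junction and needs no such adjustment.

1. Calculate the products of one cleavage axis. These are 0.3 + 0.7 = 1.0 kb and 1.2 + 2.4 = 3.6 kb.
2. Calculate those of the other axis. These are 0.7 + 1.2 = 1.9 kb and 2.4 + 0.3 = 2.7 kb. Each pair adds up to the whole 4.6 kb junction.
3. Gel-purify the slow band. This removes unligated fragments and partial assemblies, some of which would run near your expected products.
4. Divide the purified DNA between two tubes of the supplier's buffer. Add nuclease to one and incubate both. A reasonable starting point is 3 units for 10 minutes at 30 °C, which you can extend if much of the junction remains.
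5. Treat the 2.4 kb PCR fragment in the same way to check for nonspecific degradation of duplex DNA.
6. Stop the reactions with EDTA and run them on native 1% agarose beside a linear ladder. Avoid denaturing the samples, because the products contain nicks.
7. Compare the lanes. The untreated junction should stay slow, the duplex control should stay intact, and the digest should contain one or both predicted pairs.

The enzyme may prefer one axis, so the pairs can differ in strength. Within each pair the fragments are equimolar, and the shorter will look fainter. Conversion into these two-arm products supports correct assembly, and you can then proceed to the binding assays.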